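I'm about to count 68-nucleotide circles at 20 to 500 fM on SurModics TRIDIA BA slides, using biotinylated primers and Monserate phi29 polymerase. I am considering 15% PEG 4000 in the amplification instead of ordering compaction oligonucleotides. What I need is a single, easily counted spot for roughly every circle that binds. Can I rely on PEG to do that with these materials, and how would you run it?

Yes. Yours is the slide, enzyme and circle length for which near-complete detection with PEG is established. Without it, products can spread into faint, uneven forms with more than one peak, and the counter may drop some and divide others. With it, you get more spots, and they are brighter and rounder. It may let the DNA coil by reducing sticking, or it may act through crowding, but you don't need that settled to use it.

Here is how I would proceed.

1. Hybridize the circles to their primers first. Your concentrations sit comfortably within the working range of roughly 1 fM to 10 pM.
2. Apply them in 40 µl of 5 mM Tris (pH 7.5) containing 1 M NaCl, 0.5 mM EDTA and 0.05% Tween 20, and leave them for two hours at 37 °C. Don't dry them on to save time, as recovery is much worse.
3. Collect the liquid for later measurement. Expect only about half of your circles to be captured.
4. Add 40 µl of phi29 buffer containing **15% PEG 4000**, 0.25 mM dNTPs and 8 units of polymerase, and incubate for two hours at 37 °C. Put a no-PEG well and a no-circle well next to the samples.
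5. Stain and count with the same settings throughout, confirming by eye that the raw spots are single and round.
6. For a series of dilutions, use digital PCR across the ligation junction to measure what went in and what stayed unbound. The difference estimates capture, and total spots should come close to it. Proportional counts alone wouldn't rule out a steady shortfall.

PEG won't restore molecules lost at capture or ligation, so calibrate ligation separately if you need to work back to starting material. If you ever change coating or reaction mix, repeat the comparison with and without PEG. For this experiment, use 15% PEG and don't order the compaction oligonucleotides.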